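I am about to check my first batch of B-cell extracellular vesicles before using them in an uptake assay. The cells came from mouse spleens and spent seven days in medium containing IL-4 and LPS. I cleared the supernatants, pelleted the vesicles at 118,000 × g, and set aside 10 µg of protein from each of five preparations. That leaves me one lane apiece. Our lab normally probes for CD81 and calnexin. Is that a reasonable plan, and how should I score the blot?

Yes, go ahead with CD81. That marker becomes a poor choice when mouse splenic B cells spend the week in IL-4 alone, because their vesicles then blot reliably for CD9 but not for CD81 or CD63. Your medium also contained LPS, and with LPS present you can expect a strong CD81 band. You have no reason to change antibodies.

Confirm that your antibody works on a pilot preparation, as you would for any new sample type. Put each 10 µg aliquot in non-reducing SDS buffer, and run it alongside cell lysate and cell-free medium taken through the same spins. After transfer, check the loading with Ponceau and cut the membrane near 50 kDa. Probe the bottom for mouse CD81 and the top for calnexin, which runs at about 90 kDa.

Pass a preparation if its CD81 is clearly above the medium lane and it has no detectable calnexin, as long as the lysate gives a calnexin band. If CD81 is absent, check a known positive sample before rejecting that preparation.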